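Dividing one measurement by another makes an assumption about how the two behave, and a wrong assumption distorts the answer. Immunologists meet this when measuring a protein fragment displayed on cells by carrier molecules called MHC. Rapidly destroying an abundant source protein can raise both the fragment's signal and its carrier's total, probably because carriers are short of fragments. Signal per carrier then understates the increase. Any correction can mislead like this until someone checks how its two parts respond.

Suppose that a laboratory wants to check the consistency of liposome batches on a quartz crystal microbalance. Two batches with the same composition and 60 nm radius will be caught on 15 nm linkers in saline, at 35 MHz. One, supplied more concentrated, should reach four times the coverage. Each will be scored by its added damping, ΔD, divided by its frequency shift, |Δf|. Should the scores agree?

The frequency shift is the reference here, as the carrier total was. The hidden assumption differs, though: the total was supposed to stay still, whereas |Δf| is supposed to rise in step with damping. For tethered particles, it rises faster. It is proportional to coverage, while ΔD grows roughly as coverage^0.85, because neighbours interact through the liquid. Expect the concentrated batch to score about 19% lower, which could get good material rejected.

Merely reporting both signals won't make the batches comparable. Nor will extending the ratio linearly to zero coverage, a method for directly adsorbed particles, since it keeps climbing as |Δf|^−0.15. The laboratory should zero both signals before binding, plot log ΔD against log |Δf|, and confirm slopes near 0.85. It should then fit ΔD = a|Δf|^0.85 and judge consistency by a.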